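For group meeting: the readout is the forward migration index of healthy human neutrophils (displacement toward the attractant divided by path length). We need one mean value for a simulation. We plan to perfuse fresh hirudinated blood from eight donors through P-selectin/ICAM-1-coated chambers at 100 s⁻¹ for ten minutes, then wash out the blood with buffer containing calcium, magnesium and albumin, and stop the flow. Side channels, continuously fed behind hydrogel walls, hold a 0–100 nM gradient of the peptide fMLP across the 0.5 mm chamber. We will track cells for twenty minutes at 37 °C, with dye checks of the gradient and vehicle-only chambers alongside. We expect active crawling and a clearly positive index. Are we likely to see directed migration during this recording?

The index registers net movement up the gradient per unit of path, so I need cells that stay attached, can crawl and sense a gradient for most of the twenty minutes.

I'll start with attachment. Hirudin inhibits thrombin without chelating calcium or magnesium, and the wash supplies both, so selectin and integrin binding should work. At 100 s⁻¹, P-selectin should capture neutrophils well. Some may only roll without an immobilised chemokine, but once flow stops, fMLP should activate their β2 integrins and give them traction on ICAM-1. Am I capturing an odd subset? Essentially all neutrophils carry the P-selectin ligand, so I don't expect strong selection against responsive cells.

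Next I wonder whether the wash erases the gradient for too long. For a small peptide diffusing at about 400 µm²/s across 500 µm, the relaxation time, L²/π²D, is about a minute. The hydrogel adds some delay, but I expect recovery within a few minutes, and the dye checks will show it. Continuous feeding prevents rundown, while the walls suppress cross-flow.

Could the cells be unable to read it? The midpoint is 50 nM, and a 10 µm cell spans 2 nM, a difference of about 4%. That is enough for neutrophils. Receptor saturation may weaken orientation near the high side, but should not abolish it across the chamber. Polarisation takes a few minutes, and crawling at roughly 10 µm/min then gives paths of 100–150 µm, long enough to measure without most cells reaching the wall.

Could I get a positive index without chemotaxis? With flow stopped, there is no shear to steer the cells, and residual drift or chamber asymmetry would appear with vehicle too. Faster random crawling lengthens paths but should give little directional bias. The wash removes plasma and most other blood cells, and fMLP tends to override competing signals that neutrophils release themselves.

I therefore expect active, directed migration during the recording, with a clearly positive mean index across the eight donors. I would go ahead as planned.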